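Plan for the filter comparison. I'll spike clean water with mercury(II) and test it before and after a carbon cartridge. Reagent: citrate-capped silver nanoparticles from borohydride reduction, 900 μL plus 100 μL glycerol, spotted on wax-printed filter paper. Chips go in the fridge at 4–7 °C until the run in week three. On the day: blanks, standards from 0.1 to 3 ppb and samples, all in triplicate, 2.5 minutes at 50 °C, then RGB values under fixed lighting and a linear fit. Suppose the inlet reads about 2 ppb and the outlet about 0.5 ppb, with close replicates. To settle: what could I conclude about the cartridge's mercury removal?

Your chips may age over those weeks, through drying or oxidation of the silver, but the standards and samples will both meet chips of the same age. A shared loss of sensitivity therefore goes into that day's calibration. To mislead you, storage would have to flatten or bend the response, or affect chips very unevenly, and your standards and triplicates would show that. Glycerol and refrigeration also slow drying and deterioration, so I wouldn't expect this to change the answer.

The difference that doesn't automatically cancel is that only the outlet water has touched carbon, which could release fines or alter the pH. To fake this result, that would have to suppress the signal by the equivalent of 1.5 ppb. With clean feed water and a normally flushed cartridge, that is unlikely, whereas mercury uptake by carbon is expected. A known spike into outlet water would confirm it cheaply.

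Provided the day's curve is linear and separates 0.5 ppb from the blank, you can conclude that the cartridge removed about 75% of the dissolved mercury(II), from 2 to 0.5 ppb. Both readings are within your calibrated range. That figure applies to this water, flow rate and throughput, and does not establish cartridge lifetime.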